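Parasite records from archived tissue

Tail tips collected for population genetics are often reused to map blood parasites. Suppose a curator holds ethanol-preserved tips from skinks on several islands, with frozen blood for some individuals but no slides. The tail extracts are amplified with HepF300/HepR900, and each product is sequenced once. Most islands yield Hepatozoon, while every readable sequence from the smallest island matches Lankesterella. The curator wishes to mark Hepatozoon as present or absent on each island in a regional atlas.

A direct sequence shows mainly the template that amplified best, which need not be the only one or the most abundant. With HepF300/HepR900, eimeriorinids such as Lankesterella tend to win over Hepatozoon, even though the primers were made for the latter. Skinks carrying both can therefore yield pure-looking Lankesterella traces, creating a false gap on the map.

Each Lankesterella read should be catalogued as a record of that genus, with Hepatozoon left undetermined. The specimen is then retested with hemogregarine-specific primers, such as the HEMO pair, and any product is sequenced. Frozen blood should be used wherever it exists, because tail tissue may miss something like a third of the infections detectable in blood.

One verified positive places Hepatozoon on the island. Negative retests justify the label "not detected", accompanied by the tissue type and number examined. If retesting is impossible, the island is mapped as unresolved.

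This amplification preference rests on limited observations, and its strength is unmeasured. A laboratory can assess it by mixing the two templates in known proportions and sequencing the products.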